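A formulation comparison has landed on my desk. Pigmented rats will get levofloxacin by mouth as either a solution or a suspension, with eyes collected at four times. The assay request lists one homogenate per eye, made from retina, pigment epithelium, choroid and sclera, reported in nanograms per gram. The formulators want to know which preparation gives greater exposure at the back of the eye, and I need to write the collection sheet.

Levofloxacin binds melanin strongly, and these rats are pigmented, so my first thought is pigment sticking to the retina. That matters when retina gets its own tube, because a trace of drug-rich pigment epithelium and choroid can swamp the true retinal value. For that job I'd give the eyes 90 minutes in formalin to get the layers apart cleanly.

But this request puts all the posterior layers into a single homogenate. Pigment clinging to the retina ends up exactly where it belongs, and neither the total drug nor the total weight changes. Fixing would buy me a separation I won't use, while adding a soak that lowers the readings for some drugs. With no fixation, I also have no reason to spend animals comparing fixed and unfixed eyes.

The sheet will say to dissect fresh, remove the anterior tissues and vitreous, and weigh and homogenize the remaining cup in one piece. I'll compare the two formulations by the areas under those concentration curves.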